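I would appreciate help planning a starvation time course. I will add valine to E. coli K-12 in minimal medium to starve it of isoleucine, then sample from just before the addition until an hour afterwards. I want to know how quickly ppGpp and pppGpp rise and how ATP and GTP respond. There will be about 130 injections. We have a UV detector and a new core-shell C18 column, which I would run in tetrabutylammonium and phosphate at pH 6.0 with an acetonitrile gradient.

Run each extract twice, using strong anion exchange for ppGpp and pppGpp and routinely EDTA-washed C18 for ATP and GTP.

With your extracts and eluents, ppGpp begins splitting into overlapping sharp and flat parts after 30–50 runs on at least one variety of core-shell C18. That resembles wear, but the column's reported life is about 250 runs, and washing restores the shape. Even so, the washed column typically misses basal ppGpp, does not show pppGpp, and resolves induced ppGpp poorly, often on a raised baseline. It cannot give you a trustworthy rise time.

1. Collect about 5 OD600 units per sample for anion exchange, so that you can detect ppGpp before starvation, plus material for C18.

2. Use a 5 µm, 4.6 × 150 mm strong anion-exchange column at 26 °C. Elute isocratically at 1.5 mL/min with 0.36 M NH4H2PO4 at pH 3.4 and 2.5% acetonitrile, and detect at 252 nm. Other nucleotides separate poorly here, which is why you still need C18.

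3. Spike standards into lysate every 10–20 runs to confirm identities, because retention shortens as this column ages.

4. Save a ppGpp standard trace from your new C18 column, and check that the column can take pH 8.0.

5. Rinse it with mostly water, wash with 50 mM EDTA at pH 8.0, rinse again and re-equilibrate. The rinses keep EDTA from precipitating in acetonitrile. The wash also sharpens triphosphate peaks. Repeat every 20–25 injections initially, although the ideal spacing has yet to be worked out.

6. Inject freshly thawed ppGpp every tenth run. If it deforms, wash, re-equilibrate and reinject. Recovery means the column stays. Failure suggests damage or other fouling, but warrants replacement only if ATP and GTP have deteriorated too.

Build both accumulation curves from the anion-exchange data, and report pppGpp before starvation as below detection.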